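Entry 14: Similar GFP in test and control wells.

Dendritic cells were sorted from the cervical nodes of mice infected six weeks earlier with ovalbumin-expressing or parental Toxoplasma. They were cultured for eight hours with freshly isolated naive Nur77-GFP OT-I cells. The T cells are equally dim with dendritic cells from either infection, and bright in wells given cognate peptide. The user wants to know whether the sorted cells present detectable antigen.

Interpretation: Matching GFP can be a false negative when expanded T cells are recovered a week after transfer into chronically infected mice. In that setting, division-dye dilution relative to parental infection should decide. Here, naive cells were read after eight hours, when induced GFP would still be present, and the peptide wells show that the reporter responds.

Action: Accept the GFP comparison and report no detectable presentation by these sorted cells, within the sensitivity of the assay. A division dye would add nothing, because eight hours is too soon for division.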